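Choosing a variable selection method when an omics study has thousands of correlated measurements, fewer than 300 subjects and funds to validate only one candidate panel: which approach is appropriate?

I would use elastic net with stability selection. Elastic net handles correlated measurements better than lasso, and resampling favours variables that survive a change of subjects, which matters most when you can validate only once.

1. Decide the maximum panel size and minimum useful performance first. About 5 to 15 markers is often realistic, with fewer if the smaller outcome group has only a few dozen people.
2. Without looking at outcomes, remove poorly measured features and cluster those correlated above about 0.8 to 0.9. Keep one readily assayed representative per cluster so that near duplicates don't split the vote.
3. Fit elastic net to standardised features with a mixing parameter around 0.5 on 200 or more stratified half-samples, penalised to admit roughly 20 to 40 variables per fit. Keep those selected in at least 60 to 80% of fits, choosing the cutoff in advance. The R packages glmnet and stabs cover this.
4. Refit the panel with ridge regression to limit overfitting.
5. Evaluate the whole procedure, including preprocessing, in five-fold nested cross-validation repeated 10 to 20 times. At this sample size, a single holdout is too noisy. Check that the panel improves on routine covariates and isn't predicting batch.
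6. Run the procedure on all subjects, then lock the markers, coefficients and decision threshold before validation.

Boruta with random forests is a good alternative if you expect strong interactions or nonlinear effects, although it keeps redundant markers and needs a further reduction step. Group lasso is better when you have credible predefined groups, and DIABLO suits a panel spanning several omics layers. Avoid stepwise regression or a single lasso run, as both are unstable here.

Before spending the money, remeasure some discovery samples on the intended validation assay, because markers often fail on changing platform. If nothing is stable, try pathway or module scores before committing to a weak panel.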